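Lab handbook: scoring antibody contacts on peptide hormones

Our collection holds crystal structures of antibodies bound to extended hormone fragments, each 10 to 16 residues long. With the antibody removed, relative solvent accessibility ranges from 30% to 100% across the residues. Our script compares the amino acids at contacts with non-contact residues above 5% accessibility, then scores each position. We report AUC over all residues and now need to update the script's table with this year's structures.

Folded proteins have surfaces and cores of different composition. Spatially summed propensities earn much of their all-residue AUC from that contrast, so dropping buried residues from the background normally costs accuracy.

1. Check the lowest accessibility, because that loss requires buried residues. Here it is 30%, so these peptides have no core and the filter removes nothing.
2. Run the script unchanged, computing log[p_contact(a)/p_non-contact(a)] for each amino acid a. Removing the filter would give an identical table.
3. Evaluate on held-out hormone families as usual, so that related peptides cannot inflate the AUC.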